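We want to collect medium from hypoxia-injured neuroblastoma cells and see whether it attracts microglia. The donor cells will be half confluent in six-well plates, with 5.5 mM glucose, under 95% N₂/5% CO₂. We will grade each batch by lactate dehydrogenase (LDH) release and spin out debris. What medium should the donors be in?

Your collection fluid is also what the donors live in during the insult, so it governs their activity. Cells with little to do can often ride out an energy shortage that would kill working ones.

Conditioned medium is customarily collected without serum. Your donors would then probably spend so little ATP on protein synthesis that glycolysis could sustain them. You might harvest from healthy cells and conclude that injured ones release no attractant.

Since withdrawing serum can prevent most hypoxic damage in neuroblastoma, collect in complete medium with 10% fetal calf serum, equilibrated under your gas for about 15 hours. Incubate some without cells, as both the LDH blank and the migration control. This behaviour rests on one line, and other labs see the reverse in some non-neuronal tumours. Begin by comparing serum and no serum, in hypoxia and air, at 24, 48 and 72 hours, and harvest where release clearly exceeds its normoxic control.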